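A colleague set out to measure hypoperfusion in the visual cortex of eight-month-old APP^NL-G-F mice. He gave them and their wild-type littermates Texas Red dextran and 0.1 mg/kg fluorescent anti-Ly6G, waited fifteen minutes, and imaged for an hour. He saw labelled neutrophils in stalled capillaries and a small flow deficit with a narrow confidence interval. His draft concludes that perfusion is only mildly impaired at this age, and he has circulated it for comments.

The draft describes mice treated with anti-Ly6G, and their deficit is probably smaller than that of untreated animals. A dose too low to deplete neutrophils can still raise flow in this model. The likely explanation is that binding Ly6G reduces surface integrins and their grip on endothelial ICAM-1.

Injecting the littermates too does not solve this. Expect them to have roughly a tenth as many blocked capillaries, leaving little to relieve. The narrow interval shows only precision, and the neutrophils still stuck say nothing about those that moved on. The bias could be large enough to change the word "mildly".

However, the low-dose evidence is thin, the mechanism is inferred, and results across labs are mixed. He should check it in his own animals as follows.

1. Record resting flow in age-matched mice of both genotypes before any antibody. This matters most, and it should become the reported deficit.
2. Count baseline stalls as unmoving dark gaps in the dextran. Add anti-Ly6G last to identify the cells, accepting that later counts and durations may be too low.
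3. Follow the same regions until 75 minutes after injection. Include vehicle or isotype groups in both genotypes to account for drift, and test the genotype-by-treatment interaction.
4. Use the drift-corrected fractional rises over his original imaging window, a in the model and w in wild-types, to adjust his original fractional deficit d. The untreated deficit is approximately 1 − (1 − d)(1 + w)/(1 + a). Purely as arithmetic, d = 0.08, a = 0.12 and w = 0 would give about 18%. Propagate the uncertainties and compare the estimate with the baseline from step 1.
5. If no mice are available, call the result "the deficit after anti-Ly6G" and state that it probably underestimates the untreated value. He should neither borrow a correction nor scale one down from higher doses, because the response need not be proportional.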